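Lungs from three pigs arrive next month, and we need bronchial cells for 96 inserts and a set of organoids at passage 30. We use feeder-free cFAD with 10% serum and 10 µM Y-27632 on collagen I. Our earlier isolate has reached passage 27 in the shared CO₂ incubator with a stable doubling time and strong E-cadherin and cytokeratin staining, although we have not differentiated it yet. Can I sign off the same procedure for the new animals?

Signing off now would mistake healthy flasks for cells that can differentiate. After roughly 30 passages in ambient oxygen, these cells generally cover an insert, then round up and lift off within a fortnight. Their organoids disintegrate too, and neither low oxygen nor inhibitor during differentiation rescues them.

Keep your medium, but put all three new isolates at 2% O₂ and 5% CO₂ from the first day, freezing vials along the way. Return to ambient oxygen only for differentiation, leaving Y-27632 in both insert and organoid media.

Before committing 96 inserts, seed a few per pig at passage 30, using 200,000 cells/cm². Airlift once confluent and follow them for three weeks or more, with and without inhibitor. Calculate resistance as (sample ohms − blank ohms) × membrane area. Good cultures can hold above 1,000 Ω·cm², whereas failing ones approach baseline by day 14. Stain separately for cilia and mucins, expecting less than in young cultures.

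Support for this schedule is limited and late cultures vary, so airlift your older isolate now as a check.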